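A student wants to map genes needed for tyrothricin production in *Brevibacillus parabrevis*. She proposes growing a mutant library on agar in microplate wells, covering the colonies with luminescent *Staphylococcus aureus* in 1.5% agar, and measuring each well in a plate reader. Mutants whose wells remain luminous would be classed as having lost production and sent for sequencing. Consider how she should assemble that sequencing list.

A hurried list could include many mutants that still make tyrothricin.

**1. How could a producing mutant appear to have lost activity?**

In an agar overlay, this producer leaves a shining rim of live reporter, possibly through poor diffusion of its hydrophobic antibiotic. The reader includes that rim in the total, so even the parent can look inactive.

**2. How should she set up the wells?**

She should supply the reporter in broth, where it misclassifies substantially fewer strains. After growing triplicate colonies on agar for seven days at 30°C, she adds 100 µL at 5 × 10^5 CFU/mL and reads at 24 and 48 hours. Controls are the parent, a nonproducer, reporter alone and reporter-free blanks. Darkness means a signal no greater than the blank mean plus four standard deviations.

**3. Which mutants deserve sequencing?**

Candidates stay bright at both readings while the parent goes dark. Weak producers can also stay bright, so she should check growth, assay extracts for tyrothricin, and sequence the mutants that grow normally but lack the compound.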